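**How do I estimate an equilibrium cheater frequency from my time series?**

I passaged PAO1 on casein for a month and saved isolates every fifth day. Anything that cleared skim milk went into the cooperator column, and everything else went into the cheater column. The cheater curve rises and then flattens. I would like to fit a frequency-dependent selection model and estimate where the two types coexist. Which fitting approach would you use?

First, replate your isolates, especially the "cooperators," on ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate. Include wild-type and rpoS controls. Absent or marginal growth after 24 hours at 37°C flags probable rpoS mutants, which clear milk but freeload on a secreted aminopeptidase. They can approach a quarter of a population, so your plateau could conceal a continuing rise.

This proxy has limited validation, so check representatives from both columns by sequencing, solo growth on casein and competition against a cooperator. Then fit the corrected counts, keeping rpoS types as a second cheater class.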